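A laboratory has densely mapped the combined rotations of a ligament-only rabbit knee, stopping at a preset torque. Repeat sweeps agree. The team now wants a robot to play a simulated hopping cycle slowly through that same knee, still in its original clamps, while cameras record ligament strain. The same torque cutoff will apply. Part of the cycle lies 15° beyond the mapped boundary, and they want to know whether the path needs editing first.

Compare every commanded pose with this knee's map, and edit those that fall outside it. The justification follows from how the boundary arose.

Along a given direction of rotation, let resisting torque be T(θ; s, m), where s is the specimen and m its mounting. The rig stops at the angle L for which T(L; s, m) = c, the cutoff. The recorded limit therefore depends on specimen, mounting and cutoff.

When cadaver limits are used to judge a living animal's gait, all three change. The animal has its own anatomy, its bones are unclamped, and its loads obey no laboratory cutoff. A modest excess then cannot exclude the gait, and live recordings are the better test.

In this playback, s, m and c are all unchanged, and the motion is slow. The same equation gives the same L. Since resistance rises as the ligaments tighten, a command of L + 15° will trip the cutoff before it is reached.

The team should use the measured boundary without widening it, bring that portion of the path just inside, and proceed.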